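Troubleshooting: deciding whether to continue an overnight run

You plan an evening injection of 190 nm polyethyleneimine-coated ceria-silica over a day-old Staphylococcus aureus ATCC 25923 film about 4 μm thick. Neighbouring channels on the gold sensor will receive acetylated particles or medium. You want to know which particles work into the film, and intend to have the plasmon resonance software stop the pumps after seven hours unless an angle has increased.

Waiting for an angle increase is the usual test for material arriving, but here it would stop a working experiment. Cationic, near-neutral and anionic particles all lower the angle for about eight hours, probably through structural change at the film's base.

**Check the bottom of the dip.** Save full scans, inject after the signals settle, and fit minimum reflectivity R with depth normalisation disabled. Calculate ΔR = R(t) − R(t₀), where t₀ is injection. Subtract the medium channel's ΔR to allow for growth, and correct the angle likewise.

**Interpret the early hours.** A sustained rise in R signals strong interaction. Expect it with the polyethyleneimine particles while their angle is still declining. Expect flat R with the acetylated particles, which may still be present above the 300–400 nm sensing depth. Claims of early arrival at the base need brightness-calibrated imaging of hydrated films at 3–4 hours.

**Allow time for the angle.** The cationic channel eventually reaches about 2° above baseline, while the acetylated channel returns to baseline. Remove the automatic stop and load enough liquid for 24–48 hours.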